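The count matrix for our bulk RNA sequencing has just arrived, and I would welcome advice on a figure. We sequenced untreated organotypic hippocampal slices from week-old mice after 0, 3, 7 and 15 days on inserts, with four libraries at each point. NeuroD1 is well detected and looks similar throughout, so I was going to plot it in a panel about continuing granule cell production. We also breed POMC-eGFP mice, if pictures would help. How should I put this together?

Hold off on that conclusion. NeuroD1 mRNA averaged over a cultured slice can persist while the birth of granule cells drops to around a tenth of its original rate. Sequencing samples the same mixed RNA as qPCR, so it inherits the same problem. Maturing neurons may fail to silence the gene as they would in vivo, but that idea is untested.

Plot DCX and Hes5 first. For each library, divide the normalized count by that gene's day 0 mean and multiply by 100. If neurogenesis is waning in the usual way, the curves should reach about half by the third day and end near a quarter. Those expectations come from sparse qPCR evidence, and the curves will understate how many new neurons are lost.

Next, use your reporter mice as an independent test. Photograph matching cultures daily at one fixed exposure and subtract background from the dentate signal. Leave some slices unimaged until the end to control for bleaching. If fluorescence fades while NeuroD1 stays flat, drop NeuroD1 as your indicator and describe neurogenesis as declining.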